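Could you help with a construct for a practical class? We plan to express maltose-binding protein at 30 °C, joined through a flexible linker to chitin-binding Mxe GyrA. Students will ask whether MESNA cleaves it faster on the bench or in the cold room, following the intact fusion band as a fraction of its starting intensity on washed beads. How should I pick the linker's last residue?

You are choosing a reactive junction that must first survive in a warm culture, and bonds that cleave willingly often cleave early. With this intein, the Lys, Arg and Gln favoured by cleavage tables can cost 40–50% before harvest. For preparative work I would therefore start with Gly, which can lose under about 10% and still cleave well in MESNA. Experience varies between labs, so check that in a pilot if you ever need yield.

To mislead your students, though, the early loss would have to enter their measurement. Their baseline is the intact fusion on washed beads. Anything hydrolysed in the cell is absent from both numerator and denominator, and cannot change which temperature wins.

Go ahead and take Lys from the tables. Divide one batch of beads, add 200 mM MESNA in strongly buffered HEPES at pH 7.4, and sample both halves at matching times.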